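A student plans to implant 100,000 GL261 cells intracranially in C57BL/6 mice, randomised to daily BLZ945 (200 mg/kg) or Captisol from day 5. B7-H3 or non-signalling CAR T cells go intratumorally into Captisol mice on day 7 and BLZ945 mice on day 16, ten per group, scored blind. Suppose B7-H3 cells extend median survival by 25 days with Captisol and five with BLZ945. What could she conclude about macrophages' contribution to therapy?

Suppose we credit macrophages with the missing 20 days and turn out to be wrong. What did our controls miss? Each non-signalling group matches its CAR group for gavage and injection day, so both comparisons look sound. But between them we changed two things: the drug and the age of the tumour at treatment.

Could nine days cost that much benefit? With a rough doubling time of two to three days, we face eight to twenty times more tumour with the same T-cell dose. Untreated mice often reach endpoint at around three to four weeks, so day 16 also leaves little time for the cells to work. BLZ945 might slow growth, but we can't assume it holds tumours at their day 7 size. The delay could readily explain the whole gap.

We also haven't shown depletion, since glioma macrophages can survive CSF1R blockade with an altered phenotype.

She can therefore conclude that the CAR gave less benefit on day 16 with BLZ945 than on day 7 with Captisol, but nothing specific about macrophages. We should inject both arms on the same day, early enough for the CAR to work with vehicle, and measure tumour burden and macrophage numbers at injection.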